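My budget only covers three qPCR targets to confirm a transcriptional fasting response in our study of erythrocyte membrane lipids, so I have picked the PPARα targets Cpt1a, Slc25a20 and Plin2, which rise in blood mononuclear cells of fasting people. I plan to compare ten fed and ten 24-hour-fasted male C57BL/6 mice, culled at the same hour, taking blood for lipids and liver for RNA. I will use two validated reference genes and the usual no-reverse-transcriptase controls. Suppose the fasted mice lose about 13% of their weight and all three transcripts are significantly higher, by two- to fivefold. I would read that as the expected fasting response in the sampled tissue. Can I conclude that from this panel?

Your panel comes from human blood cells and you are measuring mouse liver, so the first thing to settle is whether the reasoning transfers. Fasting releases fatty acids from adipose tissue, and these activate PPARα, which is abundant in mouse hepatocytes. Cpt1a and Slc25a20 help carry fatty acids into mitochondria, while Plin2 coats the lipid droplets that accumulate in fasted liver. All three are therefore expected to rise there on their own merits, and two- to fivefold is plausible after 24 hours.

These genes do respond to other things. Cpt1a is also regulated by glucagon and insulin, and Plin2 rises with fat loading from other causes. However, the hormonal changes and fat influx here are themselves part of fasting. That overlap would matter if you claimed that PPARα alone caused the induction, but your reading doesn't depend on that.

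Removing food also does more than remove calories. It raises corticosterone and can lower body temperature, and a day without food is substantial for a mouse. Again, these belong to the response you want to confirm, and a 13% weight loss fits a fast of that length. Liver transcripts vary over the day, but culling at the same hour deals with that. If your fed mice had eaten little in the preceding hours, that would tend to narrow the difference.

Normalization could make all three rise together if fasting lowered the reference transcripts. But you have two validated references, and both would have to fall by about half to produce even your smallest change. Your no-reverse-transcriptase controls cover genomic DNA. Blood left in the liver contributes too little RNA beside the hepatocytes to explain the result.

Finally, your lipids come from erythrocytes while your RNA comes from liver. That would be a gap if you were inferring transcription in blood or a cause for any membrane changes, but you have confined the claim to the tissue you assayed.

So yes, with those results you can conclude that the liver showed the expected transcriptional response to fasting. Go ahead with the three targets as planned.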